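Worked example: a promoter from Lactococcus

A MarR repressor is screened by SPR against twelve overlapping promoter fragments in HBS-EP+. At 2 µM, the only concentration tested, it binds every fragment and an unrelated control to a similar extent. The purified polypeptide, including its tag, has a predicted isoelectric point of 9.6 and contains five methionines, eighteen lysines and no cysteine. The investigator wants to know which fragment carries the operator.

When a MarR protein binds every probe, begin with its composition. If it has even one cysteine per monomer, disulfides may connect dimers and inflate the mass signal, and the first step is to repeat the screen with pre-reduced protein and 1 mM DTT. This polypeptide has no cysteine, even in its tag. It cannot form disulfides, so ordinary troubleshooting can proceed without DTT.

A basic protein at micromolar concentration is likely to bind the DNA backbone electrostatically. Repeat the screen at 10, 100 and 1,000 nM, retaining the unrelated control. If background persists, raise the salt stepwise or add nonspecific competitor DNA. Check also for aggregation and binding to the reference surface.

Compare fragments using reference-subtracted responses taken late in the injection. For one dimer per fragment, Rmax = captured DNA response × (dimer mass/probe mass) × 0.78, and %Rmax = 100 × response/Rmax. Select the fragments that retain binding as the control signal falls, then truncate and align them to define the operator.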